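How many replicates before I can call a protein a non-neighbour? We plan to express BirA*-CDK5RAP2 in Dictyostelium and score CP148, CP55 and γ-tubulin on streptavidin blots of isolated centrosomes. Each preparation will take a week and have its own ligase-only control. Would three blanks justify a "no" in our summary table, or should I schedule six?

Best answer: Most people would warn you about naturally biotinylated carboxylases, but your controls will identify those. My concern is that your "no" rests on a response that a true positive need not give. Misses of that kind are systematic, so they recur in every replicate.

Immunologists can wrongly clear a T cell receptor because normal cells provoke almost no TNFα, although the T cells release their granules and plainly recognise the target. Making the cytokine probably takes more stimulation.

Your equivalent of making cytokine is taking up the label. Dictyostelium γ-tubulin barely does so, for reasons still untested, and six blanks would put a real neighbour in the wrong column with extra confidence.

How well a protein accepts biotin can matter more than how near it is, so stop at three preparations and put the spare effort into making each missing candidate a bait. CP148 will need to be a bait anyway, because the similarly sized CDK5RAP2 fusion masks its band, but start with BirA*-γ-tubulin. Align streptavidin and antibody strips from one blot, and expect strong CDK5RAP2 with a weak fusion band, the pattern of a poor substrate. Enter "yes" for strong, specific labelling in either direction, and "unresolved" when both are blank.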